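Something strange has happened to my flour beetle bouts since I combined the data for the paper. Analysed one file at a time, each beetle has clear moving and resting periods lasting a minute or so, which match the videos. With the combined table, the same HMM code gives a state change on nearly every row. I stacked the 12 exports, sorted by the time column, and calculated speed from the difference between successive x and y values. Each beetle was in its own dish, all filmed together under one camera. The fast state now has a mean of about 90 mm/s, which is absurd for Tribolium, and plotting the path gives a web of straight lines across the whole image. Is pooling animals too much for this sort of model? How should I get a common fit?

Pooling is fine. The problem is that sorting by time interleaved the 12 beetles, so successive rows now belong to different animals. Your speeds are really the distances between dishes divided by a time step, which explains the 90 mm/s, the web of lines and the constant switching.

Go back to the exports and add a beetle ID to each before stacking them. Sort by ID and then time, and calculate displacement and elapsed time within each beetle, using groupby in pandas or group_by in dplyr. The first speed for each animal should be missing. Before fitting, plot the paths coloured by ID. You should see 12 separate tracks, each confined to its dish, with speeds identical to those from the individual files.

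The HMM also needs to know where each animal's record ends, or it will count a transition from one beetle to the next. In hmmlearn, drop each beetle's first row and pass the sequence lengths through the lengths argument when fitting and decoding. In moveHMM or momentuHMM, supply a column named ID to prepData. This gives you one set of parameters fitted to 12 independent sequences. If there are long tracking gaps, split the sequences there too.

Discard the faulty fit and start from typical parameter values from your individual fits, trying several starting points and keeping the best likelihood. Extract bouts within each beetle, and flag the first and last as incomplete. You should recover bouts of about a minute, which you can check against your earlier results and a couple of videos.

If an unusually slow beetle is labelled as resting while it walks, allow the moving-state speed to vary between individuals, or keep your separate fits, which already match the videos. For the paper, summarise bouts per beetle or use a mixed model with beetle as a random effect, since your sample size is 12 animals, however many bouts they produce.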